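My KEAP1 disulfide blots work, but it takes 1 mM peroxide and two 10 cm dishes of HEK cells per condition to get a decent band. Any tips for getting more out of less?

My first move would be to concentrate the lysate. A lane only takes 30 to 50 µg, while two dishes yield several milligrams, so most of your material probably never reaches the gel. Try one well of a six-well plate in 80 to 100 µL of SDS lysis buffer with 40 mM fresh N-ethylmaleimide (NEM), then sonicate and load directly. If you currently immunoprecipitate, try skipping it, or elute in 20 µL and load everything.

Next, make the peroxide go further. Pyruvate in the medium destroys it, and dense HEK cultures clear it within minutes. Treat at about 70% confluence in warm, pyruvate-free, serum-free medium, using a generous 3 mL per well because the amount per cell matters too. Compare 100, 200 and 400 µM at five minutes against your usual treatment, then try 2, 5 and 15 minutes at the best dose. KEAP1 oxidation is transient, so a late harvest can look like a weak response.

If you use high-glucose DMEM (4.5 g/L), also try growing the cells in 1 g/L glucose, overnight or for a few days, and treating in low glucose too. Glucose supplies NADPH for disulfide reduction, so less of it may strengthen the band. This depends on the protein and may not help KEAP1, so compare both media with an untreated control for each.

Trap the oxidized protein quickly with one gentle rinse in cold PBS containing 20 mM NEM, followed immediately by lysis. Coating the wells with poly-D-lysine stops you rinsing away the cells. Use an 8% gel and wet transfer, and keep the whole membrane, because the intramolecular form runs just below the reduced monomer and the intermolecular forms run much higher. A DTT-treated aliquot is informative here: if its monomer is also faint, work on the antibody and detection, whereas a strong monomer points to limited oxidation or poor transfer of the complexes.

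If the oxidized fraction stays small, pretreat with 1 µM auranofin for 30 minutes to slow reduction by the thioredoxin system. Include an auranofin-only lane, since it can affect KEAP1 itself. When you just need a strong positive control, try 250 to 500 µM diamide for ten minutes.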